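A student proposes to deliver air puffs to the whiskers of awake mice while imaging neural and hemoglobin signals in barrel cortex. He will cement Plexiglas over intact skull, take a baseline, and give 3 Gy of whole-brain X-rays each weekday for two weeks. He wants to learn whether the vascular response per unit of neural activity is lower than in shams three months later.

**1. What could mislead him, despite the shams?**

X-ray treatment can reduce the optical quality of a window like his, although this has only anecdotal backing. Distorted signals could then be read as altered coupling. Sham windows are never in the beam, so they cannot cancel that effect.

**2. How should he change the design?**

He should randomize age-matched mice, irradiate or sham-treat them, and then implant both groups together, allowing recovery and a week of acclimation. If individual baselines were essential, he would first need to confirm that a few irradiated and sham windows stayed clear for three months. That means measuring visible clarity, reflectance and vessel sharpness under unchanging light and camera settings.

**3. Does later implantation guarantee clean images?**

It does not. The cause has not been pinned down, and it could lie in bone or tissue, which are irradiated either way. Since his question compares groups, he should still implant afterwards, track those three optical measures, and interpret coupling once the windows prove as clear as the controls'.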